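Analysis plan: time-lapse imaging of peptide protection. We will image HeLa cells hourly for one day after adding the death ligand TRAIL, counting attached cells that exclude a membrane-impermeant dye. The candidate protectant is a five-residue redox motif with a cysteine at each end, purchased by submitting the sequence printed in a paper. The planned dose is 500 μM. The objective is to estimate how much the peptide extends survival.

Before comparing survival curves, we will check the synthesis certificate against the published methods. Ac- and -NH2 denote capped ends, whereas H- and -OH denote the free ends supplied by default. A peptide with terminal cysteines can protect when capped yet severely damage cells when uncapped. Comparing only TRAIL with TRAIL plus peptide would confuse that damage with failed protection.

An uncapped lot will be presumed toxic at 500 μM and replaced with acetylated, amidated material. Because evidence for this toxicity is thin and its threshold unknown, we will image both forms alone at 10–600 μM, using the study's medium, density and duration.

Viability will be calculated from live counts as 100 × (treated − blank)/(untreated − blank), with cell-free wells as blanks. Only doses retaining about 90% or more will enter the protection analysis.

Reduced, capped peptide will be added together with TRAIL, with a capped serine analog as a control and reductant carryover matched throughout. Endpoint ATP will also be measured, since dye exclusion alone may reflect delayed death.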